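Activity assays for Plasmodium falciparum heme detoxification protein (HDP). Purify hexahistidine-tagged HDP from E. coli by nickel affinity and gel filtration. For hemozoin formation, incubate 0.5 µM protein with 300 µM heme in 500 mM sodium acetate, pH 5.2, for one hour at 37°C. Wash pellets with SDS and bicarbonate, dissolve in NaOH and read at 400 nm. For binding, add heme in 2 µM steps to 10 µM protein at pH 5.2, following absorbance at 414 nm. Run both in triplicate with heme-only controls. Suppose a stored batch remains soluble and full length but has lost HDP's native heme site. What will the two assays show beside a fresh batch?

Let's draw what the stored protein still has: a soluble chain and six tag histidines, but no native heme site. Histidine tags can coordinate heme and give a Soret band near 414 nm, so we should ask whether the tag could make this batch look active.

The pH matters here. With a pKa of roughly 6 to 6.5, only about a tenth of exposed histidines are unprotonated at pH 5.2. A sharp band near 414 nm generally needs two ligands on the iron, so tag binding should be roughly one to two orders of magnitude weaker than at neutrality, while competing with heme aggregation. To hide the loss, it would have to rival the native site at micromolar concentrations. A small residual signal is more plausible.

Now we take the pellet. We have 600 hemes per protein, so simple binding to the tag accounts for well under 1% of the input, and SDS and bicarbonate remove most noncrystalline heme anyway. The tag would have to nucleate crystals efficiently, which coordination alone doesn't provide. Heme can also crystallise spontaneously in acetate, but that should be modest in one hour at 37°C, and our heme-only control measures it.

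We should therefore see the loss in both assays. Fresh HDP should give a saturable rise at 414 nm after subtracting free heme, and hemozoin well above background. The stored batch should give a weak, shallow titration and much less hemozoin, approaching the heme-only control. If substantial activity remains, we would then repeat with the tag removed.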